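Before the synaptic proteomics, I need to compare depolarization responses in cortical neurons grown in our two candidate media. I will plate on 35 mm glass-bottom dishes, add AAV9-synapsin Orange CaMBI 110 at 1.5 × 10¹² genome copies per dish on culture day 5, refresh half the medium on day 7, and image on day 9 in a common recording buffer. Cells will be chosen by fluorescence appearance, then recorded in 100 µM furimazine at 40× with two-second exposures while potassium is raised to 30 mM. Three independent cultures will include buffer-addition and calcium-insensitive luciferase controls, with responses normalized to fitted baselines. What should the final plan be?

My signal depends on furimazine reaching the luciferase as well as on calcium. The substrate will be consumed, oxidize in solution and partly stick to plastic, but over a short recording those losses should produce a smooth drift that the fitted baseline can absorb. Adding potassium could cause a sharper change by diluting the substrate or stirring a fresh supply over the cells. The buffer addition should reveal that, and the calcium-insensitive luciferase should reveal effects of depolarization on light output itself. The common recording buffer also keeps the two media from binding or degrading furimazine differently.

The virus dose is heavy, and much of what is not taken up will remain after the half change on day 7. With only four days for expression, though, lowering it risks leaving too few photons for two-second exposures. The media might support different expression levels, which baseline normalization should largely cancel. I cannot exclude some viral stress or calcium buffering by the sensor, but nothing here suggests either is severe, and overt damage should be visible when I choose cells.

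Choosing by fluorescence is reasonable because the orange fluorophore reports the presence of sensor largely independently of calcium, so I am not picking responders in advance. My conclusion will apply to healthy-looking, expressing neurons. Two-second frames will blur individual spikes, but 30 mM potassium should give a sustained rise, and day 9 cortical neurons should have enough voltage-gated calcium channels to produce it.

I am fairly confident the existing controls cover the plausible artifacts, so I will run the plan unchanged. I will compare the media within each of the three cultures, treating the culture as the replicate, and use the normalized responses to guide the choice of medium for proteomics.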